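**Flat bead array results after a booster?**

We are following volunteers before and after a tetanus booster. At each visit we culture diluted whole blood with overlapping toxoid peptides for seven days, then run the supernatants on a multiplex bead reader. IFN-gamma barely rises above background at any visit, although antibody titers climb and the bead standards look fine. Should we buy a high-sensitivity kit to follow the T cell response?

**Best answer:** Change the stimulus first. Short peptides probably get broken down by blood proteases too soon to drive a week of T cell expansion, and a better reader cannot recover cytokine that was never made. Stimulate with intact antigen, such as a low-endotoxin recombinant vaccine protein at 5 µg/mL, at every visit. Reserve the peptides for overnight stimulation or isolated PBMC.

This effect is not firmly established, and some groups see otherwise. Check it by running protein and peptides side by side in known responders, overnight and for seven days, with unresponsive donors as controls.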